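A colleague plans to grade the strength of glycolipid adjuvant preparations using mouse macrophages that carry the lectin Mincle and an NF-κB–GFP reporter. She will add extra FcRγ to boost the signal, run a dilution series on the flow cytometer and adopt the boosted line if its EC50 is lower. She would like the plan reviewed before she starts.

Change the selection rule. In U937 dectin-2 reporters, extra FcRγ improves brightness and sensitivity yet raises the baseline and nearly halves dose information, so compare your Mincle lines with and without it. Record about 100,000 cells per line across ten doses, including zero. Bin GFP and calculate H(dose) + H(GFP) − H(dose, GFP), where H = −Σp log₂p. Maximize over dose probabilities to get channel capacity. Resample at several sizes N, regress capacity on 1/N, and adopt the line with the higher intercept.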